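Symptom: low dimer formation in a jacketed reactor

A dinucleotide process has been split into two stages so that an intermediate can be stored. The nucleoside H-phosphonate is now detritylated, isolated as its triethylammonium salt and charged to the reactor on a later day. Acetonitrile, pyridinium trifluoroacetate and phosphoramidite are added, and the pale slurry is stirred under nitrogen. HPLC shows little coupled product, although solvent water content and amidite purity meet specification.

Most operators first add more pyridinium trifluoroacetate or switch to ethylthiotetrazole. Neither addresses the slurry, which probably contains undissolved H-phosphonate salt. Restore the dichloroacetic acid and pyridine treatment immediately before coupling, even though the intermediate has no DMT left.

Dissolve fresh salt in dichloromethane at 12 mL per mmol. Charge 10 equivalents of water, then 12 mL per mmol of 6% dichloroacetic acid in dichloromethane. Agitate for 10 minutes and add 18 equivalents of pyridine. Remove the solvent under vacuum and chase three times with anhydrous acetonitrile. Do not wash or purify the residue, because its pyridinium dichloroacetate probably drives the coupling.

Redissolve at about 0.4 M in anhydrous acetonitrile and inspect for solids. Once it has dissolved, charge 1.3 equivalents of amidite in enough acetonitrile to reach 0.1 M. Agitate for 10 minutes at room temperature, omitting the activator. Before oxidizing, confirm phosphorus NMR signals near 140 ppm and 0–6 ppm.

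This remedy rests on limited, qualitative evidence. Verify the improvement and protecting group stability in a flask before committing another reactor charge.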